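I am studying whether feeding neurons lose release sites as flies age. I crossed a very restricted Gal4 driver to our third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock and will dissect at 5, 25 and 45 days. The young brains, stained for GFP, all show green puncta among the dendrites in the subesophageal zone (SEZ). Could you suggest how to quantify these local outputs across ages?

First establish that the puncta belong to your neurons. This reporter can stain the SEZ green with unrelated drivers, apparently without needing Gal4. A restricted driver and consistent brains cannot exclude that, so your aging curve might track background.

Cross the same stock to flies lacking Gal4, age the progeny alongside your experimental flies, and stain and image both identically at each age. A no-primary control cannot reveal stray GFP expression. Also look for the pattern in any unrelated crosses to this stock.

Map the arbor separately with a membrane marker. Count only puncta that follow its branches in single optical sections and clearly exceed the range seen at that location in age-matched controls. Genuine terminals may survive this test. Resolve doubtful signal with tagged Bruchpilot-short and its own driverless control.

Until then, describe the puncta without calling them outputs. Evidence for the artifact is only qualitative, and its size is unknown. If your controls have a blank SEZ at every age, the concern does not apply.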